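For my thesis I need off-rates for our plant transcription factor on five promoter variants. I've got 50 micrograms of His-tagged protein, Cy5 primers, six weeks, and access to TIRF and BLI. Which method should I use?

I'd use BLI. It needs no protein labeling, and five variants are realistic in six weeks. For a 50 kDa protein, 50 micrograms makes 10 mL at 100 nM, or about fifty standard wells.

1. Order biotinylated 40 to 60 bp duplexes for each variant, plus a scrambled-site control. For longer promoters, use PCR with one biotinylated primer.
2. While waiting, make probes with your Cy5 primers and confirm binding by gel shift. Freeze the protein in single-use aliquots.
3. Load streptavidin sensors lightly, to about 0.2 to 0.3 nm. Start with 20 mM HEPES pH 7.5, 150 mM KCl, 0.1 mg/mL BSA and 0.02% Tween 20, at 25 °C and 1,000 rpm.
4. Pilot one variant at 10, 30 and 100 nM, with three minutes of association and ten of dissociation. Include DNA-free and buffer-only references.
5. Try about 1 µM unlabeled specific DNA in the dissociation well, since rebinding makes off-rates look slow. Check two concentrations, because competitor can also actively displace protein.
6. Run all five in triplicate, reusing protein wells within a run to save material.

Switch to TIRF if complexes decay within a few seconds or the BLI signal is too weak. Capture the protein with biotinylated anti-His antibody on PEG, add about 1 nM Cy5 DNA, and measure dwell times, correcting for bleaching. Reserve 10 micrograms for this and decide by week two.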